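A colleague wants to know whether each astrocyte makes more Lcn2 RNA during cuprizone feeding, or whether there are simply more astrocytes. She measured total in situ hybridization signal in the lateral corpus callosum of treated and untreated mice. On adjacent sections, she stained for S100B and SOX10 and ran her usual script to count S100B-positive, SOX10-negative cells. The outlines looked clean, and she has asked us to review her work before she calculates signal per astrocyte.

The natural first move is to divide the signal by those counts. In the lateral callosum, however, S100B can miss a third or more of astrocytes, even in untreated mice. That inflates signal per cell, and distorts the fold change if the missed share differs between groups. Excluding SOX10 removes oligodendroglia but restores no unstained astrocytes.

She should settle the denominator first, with GFAP as the better starting choice for demyelinated lateral tissue. On spare sections from both groups, she should stain GFAP, S100B, SOX10 and DAPI at the same lateral position. Among SOX10-negative cells, she then tallies GFAP only (G), S100B only (S) and both (B). Coverage is (G+B)/(G+S+B) for GFAP and (S+B)/(G+S+B) for S100B, although both overlook cells with neither protein. Published evidence is limited, so her own values should decide which marker covers both groups well and evenly.

Her denominator should be described as marker-positive astrocytes. Because reactivity raises GFAP, any apparent gain in cells needs independent confirmation, for example with locally validated ALDH1L1.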